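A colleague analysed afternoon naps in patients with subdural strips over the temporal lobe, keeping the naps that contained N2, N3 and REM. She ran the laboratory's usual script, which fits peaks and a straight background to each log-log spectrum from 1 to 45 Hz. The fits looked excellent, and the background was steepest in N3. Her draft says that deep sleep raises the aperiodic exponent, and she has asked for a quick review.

Spectra recorded on the cortex usually run fairly flat before dropping away at a knee. An earlier drop leaves more of the band descending, so a straight background becomes steeper without any change in the final rate of descent. That probably explains her result. Excellent fits offer little reassurance, because the script can fill in the curvature with false peaks.

She should rerun it with the background log10 P(f) = b − log10(k + f^χ), check that BIC improves in each stage, and lead the paper with knee frequency, k^(1/χ). Any knee outside the analysed band needs flagging.

The likely outcome is a substantially lower knee in N3 and almost indistinguishable values of χ in N2, N3 and REM. She should expect χ to reproduce neither her present ranking nor the REM-steepest ranking common in 30–45 Hz fits. Because that expectation is not firmly established, she should choose an equivalence margin before refitting and test it in her naps.

If it holds, the draft should say that deep sleep lowers the knee, with both exponents shown in support.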